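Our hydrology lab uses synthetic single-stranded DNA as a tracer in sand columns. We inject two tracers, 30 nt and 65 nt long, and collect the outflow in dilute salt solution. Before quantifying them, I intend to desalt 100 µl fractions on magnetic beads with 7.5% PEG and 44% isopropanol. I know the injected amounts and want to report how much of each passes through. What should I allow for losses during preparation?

**Best answer:** The shorter a DNA strand is, the more isopropanol it needs to bind SPRI beads. Your recipe should capture almost all of the 65-mer but only around a twentieth of the 30-mer. With a shared loss allowance, you would blame the sand for tracer discarded in the supernatant.

At 7.5% PEG, a 30-mer needs about 53% isopropanol for half recovery. Use 54.5%, and still expect to lose around two-fifths.

Divide your sample volume by (0.625 − 0.545) to get the total, here 1,250 µl. Make 37.5% of that bead suspension (20% PEG, 2.5 M NaCl), which is 469 µl, and add 681 µl of pure isopropanol. After elution, divide each tracer's measured amount by its own fractional recovery.

These expectations apply to roughly 100 ng in 50 µl with one bead formulation, and dilute outflow may differ. Spike each tracer separately into blank outflow, measure recovery at your chosen concentration and three points either side, then check them together. Avoid tracers near 20 nt, which recover poorly even at 54.5%.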